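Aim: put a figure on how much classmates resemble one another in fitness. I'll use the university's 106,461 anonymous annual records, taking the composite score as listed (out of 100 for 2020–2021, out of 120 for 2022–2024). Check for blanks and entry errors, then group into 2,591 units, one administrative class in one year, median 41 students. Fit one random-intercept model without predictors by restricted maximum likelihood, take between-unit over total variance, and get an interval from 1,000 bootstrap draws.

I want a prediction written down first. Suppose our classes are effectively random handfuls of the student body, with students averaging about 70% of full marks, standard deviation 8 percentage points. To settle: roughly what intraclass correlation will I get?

Prediction: roughly 0.37, even with no real resemblance among classmates, because the scoring scale changed.

Each unit belongs to one year, so units from 2020–2021 will average about 70 points and later ones about 84. Assuming similar numbers each year, that 14-point gap gives a between-unit variance of about 0.4 × 0.6 × 14² = 47. The within-unit standard deviations are 8 and 9.6, for a pooled variance of about 81. The ratio is 47/128, or 0.37. The bootstrap will put a narrow interval around this artefact.

Could repeated students or shifting test conditions contribute too? Repeats do not make randomly assembled classmates alike, and year-to-year shifts with a standard deviation of one or two percentage points would alone give only about 0.02–0.06. The scale change dominates.

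I will convert scores to percentages of each year's maximum before fitting, and add year as a fixed effect to absorb any remaining shifts. If classes really are random handfuls, the intraclass correlation should then be essentially zero.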